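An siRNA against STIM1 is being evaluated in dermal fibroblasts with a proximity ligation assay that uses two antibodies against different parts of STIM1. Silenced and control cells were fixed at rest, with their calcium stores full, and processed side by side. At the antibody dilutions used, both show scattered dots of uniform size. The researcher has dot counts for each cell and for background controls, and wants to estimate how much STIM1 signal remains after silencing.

Begin with a cell containing n accessible STIM1 molecules. Each has a small probability q of binding both probes and generating an amplified product. If products are seen separately, the expected count is C = qn + B, where B is background.

That condition deserves attention after store depletion, which collects STIM1 with Orai1 at membrane junctions. Dots can then become bigger without becoming more numerous, although merging is only a proposed explanation. Labs report different behavior, so anyone depleting stores should select among count, area and intensity using their own positive and negative controls.

These fibroblasts were fixed with full stores. Nothing has driven clustering, and the scattered, uniform dots fit the assumption of separate products. The equation therefore applies to both groups, and shared processing should make q about equal. Subtracting background and dividing cancels it:

Fraction remaining ≈ (mean silenced count − B) / (mean control count − B).

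The researcher can use the existing counts, calculate this ratio for each independent transfection, and report it as relative STIM1 signal.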